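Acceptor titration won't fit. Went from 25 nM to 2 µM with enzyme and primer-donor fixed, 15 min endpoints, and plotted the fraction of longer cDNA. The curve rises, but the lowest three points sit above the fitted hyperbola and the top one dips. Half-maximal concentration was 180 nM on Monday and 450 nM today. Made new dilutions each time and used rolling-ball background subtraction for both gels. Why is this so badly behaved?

My best bet is that you're forcing the curve through zero when some longer cDNA forms without acceptor. Intron RTs can switch onto the end or interior of spare donor, even if 3′-blocked, and free primer may initiate at template ends. Either can mimic your product's size. That lifts the low points and, with the dip at the top, makes the midpoint unstable. Refit both days with a free baseline, with and without the 2 µM point. If the midpoints converge, much of the disagreement came from the fit.

Next, suspect quantification, since rolling-ball subtraction treats faint and broad bands differently. Reanalyze both unsaturated images using fixed boxes and local background, dividing longer product by total completed cDNA.

If the dip survives, excess acceptor may be tying up enzyme, which should also leave more primer unextended. Preincubate enzyme with primer-donor, then start with acceptor and dNTPs together. If the daily shift survives, suspect dilution losses or enzyme activity. Use low-binding tubes, buffer containing 0.01% Tween-20 and a fresh enzyme aliquot.

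For the repeat, run zero acceptor and a twofold series from about 8 nM to 4 µM, in duplicate from independent dilutions. Subtracting the zero lane is only approximate, since acceptor competes with donor. If that background is substantial, sequence the longer bands at low and high acceptor and count only the acceptor-containing share. Include 1, 3, 15 and 30 minute samples at low and high acceptor. If the low concentration is still climbing after the high one has finished, your midpoint depends on timing and enzyme activity. In that case, fit time courses and plot rate against acceptor instead.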